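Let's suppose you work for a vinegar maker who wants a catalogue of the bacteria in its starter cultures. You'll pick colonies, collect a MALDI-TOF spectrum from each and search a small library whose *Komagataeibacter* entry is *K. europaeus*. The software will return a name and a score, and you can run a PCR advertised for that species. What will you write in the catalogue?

Different species can produce very similar protein spectra. A high score tells you that your colony resembles a reference, and leaves open whether an unlisted relative would do equally well.

We know this can mislead in *Streptobacillus*. On a Biotyper listing only *S. moniliformis*, a sister species can earn that name even while distant relatives fail. It can pass supposedly specific PCRs, too. Laboratories don't all get the same result, and extension to other genera is unsettled, so treat it as something to look for in your vinegar. Sequence several top scorers beside a confirmed *K. europaeus* strain. Agreement supports those particular calls, without showing that your library turns relatives away.

To name a colony, compare almost the whole 16S gene with type strains. It barely varies among these vinegar bacteria, so put your weight on a tree of concatenated housekeeping genes. If placement is unclear, calculate average nucleotide identity against the type genome both ways, with 95–96% as the boundary. Write "*Komagataeibacter* sp." in the catalogue, and add the species when the sequences confirm it.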